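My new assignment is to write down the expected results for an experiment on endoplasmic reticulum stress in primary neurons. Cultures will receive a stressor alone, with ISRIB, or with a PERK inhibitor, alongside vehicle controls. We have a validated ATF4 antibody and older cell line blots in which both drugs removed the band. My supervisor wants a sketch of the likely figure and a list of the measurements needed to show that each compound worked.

I'm tempted to draw two faint drug lanes, but cell lines are a poor guide here. For rat cortical neurons in 100 nM thapsigargin, I should draw a nearly full ATF4 band with 500 nM ISRIB and a faint one with the PERK inhibitor. Both should partly restore translation. The drugs therefore aren't interchangeable, and ATF4 alone could make working ISRIB look inactive.

So the figure needs a translation panel above all. At five hours I'll pulse with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, then click-label and measure single neurons against a cycloheximide control. I'll also split nuclear ATF4 staining by MAP2 status, because the non-neuronal cells should lose ATF4 with ISRIB. Parallel HEK293 wells will vouch for the stock.

I'll express each effect as (stressor − stressor with drug)/(stressor − vehicle). Partial reversal for translation and little for ATF4 would mean selective activity. Since not every lab sees this split, I'll mark the sketch as provisional and let our own measurements decide.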